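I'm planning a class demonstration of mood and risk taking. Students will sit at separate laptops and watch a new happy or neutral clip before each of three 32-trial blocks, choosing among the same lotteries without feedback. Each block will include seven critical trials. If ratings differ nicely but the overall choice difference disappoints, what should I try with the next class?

You are counting on a repeated stimulus to work as well as a new one, and responses often fade despite renewal. Zebrafish larvae given fresh kinase inhibitor daily can recover the activity that it first blocked, possibly by making more enzyme. Your clips are the repeated doses, and fourteen of your critical trials follow a repeat, so a real effect could look negligible.

Try changing the order. For unknown reasons, later clips can move ratings as much as ever while influencing choices far less, and an even spread may forfeit a third to a half of the effect. Put all 21 critical trials in the first block, keep only essential fillers there, and make that block's group difference the result you show the class.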